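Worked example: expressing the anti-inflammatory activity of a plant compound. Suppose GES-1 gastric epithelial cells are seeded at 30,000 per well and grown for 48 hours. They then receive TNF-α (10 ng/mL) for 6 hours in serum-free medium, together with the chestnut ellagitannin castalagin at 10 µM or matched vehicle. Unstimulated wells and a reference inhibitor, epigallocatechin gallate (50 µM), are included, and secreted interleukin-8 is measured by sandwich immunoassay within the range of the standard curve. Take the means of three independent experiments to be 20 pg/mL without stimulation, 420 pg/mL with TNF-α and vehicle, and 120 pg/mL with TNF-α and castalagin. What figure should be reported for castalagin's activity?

Let's first work out how much signal there is to inhibit. The cells release 20 pg/mL unprompted and 420 with TNF-α, so the induced response is 400 pg/mL. With castalagin, the amount above baseline is 100 pg/mL, which means we have lost 300 of those 400.

Before crediting that to the compound's activity, we should ask whether the cells might simply be dying. We would need to lose most of their secretory capacity within six hours, which is unlikely for an ellagitannin at 10 µM. Polyphenols can generate peroxide in medium, so a parallel viability reading is a sensible companion, but nothing here suggests toxicity on that scale.

We should also remember that tannins bind proteins, and there is no serum to absorb them. Could castalagin hide interleukin-8 from the antibodies? We have roughly 9 µg/mL of a fairly rigid ellagitannin, well below the concentrations typically used to precipitate proteins. The immunoassay normally supplies abundant blocking protein and washes the sample away before detection. Masking about 70% of the analyte is therefore unlikely, and spiking an interleukin-8 standard with castalagin would check it easily. Some binding to TNF-α itself would bear on the mechanism, but would still be inhibition of the induced release, which is all we are claiming.

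So we calculate 100 × (420 − 120)/(420 − 20) and report 75% inhibition of TNF-α-induced interleukin-8 release at 10 µM castalagin over six hours, or equivalently 25% of the induced response remaining. The uncorrected figure of 71% would count basal secretion as part of the response. We give the spread across the three experiments and show epigallocatechin gallate alongside as the assay control, without deriving an IC50 from this single concentration.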